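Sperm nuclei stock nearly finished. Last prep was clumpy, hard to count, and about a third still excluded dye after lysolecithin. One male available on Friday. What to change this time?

I'll concentrate on getting a smooth suspension before the lysolecithin goes in, because clumps shield sperm from detergent and could explain both problems. That means cleaning fat and blood off the testes, mincing thoroughly in cold buffer, filtering through roughly 50 µm nylon mesh and fully dispersing each pellet with a cut tip.

The next suspect is old or insufficient lysolecithin, so I'll make it fresh at 10 mg/ml and start with 50 µl per ml of sperm for five minutes. Both must be at room temperature, since it works poorly cold, and there should be no BSA yet, since that soaks it up. With only one male, I'll try a small aliquot first and keep the rest on ice.

Before quenching, I'll check a drop with the same dye, aiming for over 95% stained. If the unstained sperm are mostly in clumps, they need more dispersing. If single sperm exclude dye, I'll add half as much detergent again and recheck in five minutes. If that fails, I can try about 0.1% Triton X-100 on another aliquot. Once the main batch passes, I'll stop it promptly with several volumes of cold buffer containing 3% BSA.

Clumps that appear only after treatment would point to hard pelleting or, if stringy, damaged nuclei leaking DNA. I'll use the gentlest spin that recovers them, shorten the treatment if the pilot turns stringy, and check that the buffer has its spermine and spermidine. The final wash gets 0.3% BSA, and the storage buffer the same plus 30% glycerol.

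For counting, I'll load a freshly mixed 1:100 dilution with Hoechst into the haemocytometer, then adjust the stock to about 100,000 per µl. They settle, so I need to keep mixing while snap-freezing 5 µl aliquots for −80°C. I'll save the last of the old stock to compare with a thawed new aliquot in extract.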